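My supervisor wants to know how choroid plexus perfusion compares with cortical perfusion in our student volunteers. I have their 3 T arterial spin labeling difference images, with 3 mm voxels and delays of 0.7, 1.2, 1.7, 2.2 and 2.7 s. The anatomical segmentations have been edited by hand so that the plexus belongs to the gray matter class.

A quick gray-and-white correction would flatter the plexus, adding roughly 30% there against 10% in cortex, because labeled water in neighboring cerebrospinal fluid gets assigned to tissue. After subtracting a fitted arterial term, I will therefore use three predictors, the gray, white and fluid fractions, in 5×5 least-squares fits at every delay. Flow comes from the gray coefficient's time course. With evidence still sparse, I will check the shift by removing the fluid predictor. Its coefficient retains arterial signal, so I must not call it blood–CSF exchange.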